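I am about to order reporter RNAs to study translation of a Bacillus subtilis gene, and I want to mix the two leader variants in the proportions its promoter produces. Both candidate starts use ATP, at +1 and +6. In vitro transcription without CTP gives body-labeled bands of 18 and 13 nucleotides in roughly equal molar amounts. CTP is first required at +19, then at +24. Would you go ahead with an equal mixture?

Hold the order until you have mapped the 5′ ends, because the longer leader may not be made. Polymerase can pass a missing-nucleotide stop through misincorporation or contaminated stocks. RNA starting at +6 and halting at the second stop measures 24 − 6 = 18 nucleotides, identical to 19 − 1. Your data thus allow a long-leader share from zero to about half.

Ordinarily, the most direct test is to look for the downstream start's γ-32P nucleotide in the longer band. Since both your starts use ATP, that label cannot separate them, so use primer extension.

Make longer, unlabeled transcripts with all four nucleotides. Anneal an end-labeled primer downstream of both starts, reverse transcribe, and resolve the products beside a sequencing ladder. Genuine +1 RNA will give a cDNA five nucleotides longer than +6 RNA does. Divide its signal by the sum of the two to estimate the proportion for your mixture.

If +1 is undetectable, repeat the mapping on cellular RNA before dropping that reporter, as the start may need factors your reaction lacks.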